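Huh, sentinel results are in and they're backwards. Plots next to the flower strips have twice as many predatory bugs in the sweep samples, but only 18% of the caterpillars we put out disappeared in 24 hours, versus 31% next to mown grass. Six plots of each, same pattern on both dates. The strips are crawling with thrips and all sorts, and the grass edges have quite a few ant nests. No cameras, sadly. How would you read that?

My best bet is that ants took many of the sentinels beside the grass, while the bugs beside the flowers had plenty else to eat. Disappearance measures removal by anything, so this doesn't yet show that the strips worsen pest control.

1. Ants quickly find exposed caterpillars and carry them off whole. Repeat with paired sentinels in every plot, perhaps 20 per treatment, half on plants with a sticky stem barrier and no touching foliage. If the grass advantage vanishes behind barriers, ants or other walking predators explain it.

2. Thrips and other prey may be diverting the bugs. Suspect this if predation stays lower beside flowers with ants excluded. Placing sentinels farther into the crop will show whether the effect is confined to the edge.

3. Bug kills may have gone uncounted, because they suck prey dry and leave the skin. Score larvae as alive, sucked out, chewed or missing, and use eggs or first instars, since larger caterpillars may be beyond them.

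Add a few fully caged sentinels to measure wandering, and visit after one hour, three hours and dusk to see who's feeding. Analyse with plot as the replicate, since the two dates aren't independent. Before judging the strips, compare natural caterpillar numbers and crop damage, which matter more than sentinel losses.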